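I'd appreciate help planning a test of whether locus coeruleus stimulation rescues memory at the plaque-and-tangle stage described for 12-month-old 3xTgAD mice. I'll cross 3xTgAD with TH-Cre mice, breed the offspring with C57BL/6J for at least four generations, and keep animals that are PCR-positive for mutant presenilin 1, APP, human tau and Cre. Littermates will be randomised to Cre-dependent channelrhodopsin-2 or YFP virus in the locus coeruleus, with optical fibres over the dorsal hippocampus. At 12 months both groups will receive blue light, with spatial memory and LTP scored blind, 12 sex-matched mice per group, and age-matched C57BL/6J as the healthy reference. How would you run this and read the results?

The published 12-month pathology describes mice homozygous for both the presenilin knock-in and the co-integrated APP/tau transgenes. Your backcrossing leaves one copy of each, which a positive PCR won't distinguish from two. Halving the dose, on a changed background, should delay pathology considerably, so your mice will probably have few plaques or tangles and may have little deficit to rescue.

I would intercross back to homozygosity at both loci, verify copy number, and confirm pathology and impairment in a 12-month pilot, ageing the mice further if necessary. Only then would better memory and LTP with channelrhodopsin-2 than YFP indicate rescue at that stage. Otherwise, improvement could simply be general enhancement.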